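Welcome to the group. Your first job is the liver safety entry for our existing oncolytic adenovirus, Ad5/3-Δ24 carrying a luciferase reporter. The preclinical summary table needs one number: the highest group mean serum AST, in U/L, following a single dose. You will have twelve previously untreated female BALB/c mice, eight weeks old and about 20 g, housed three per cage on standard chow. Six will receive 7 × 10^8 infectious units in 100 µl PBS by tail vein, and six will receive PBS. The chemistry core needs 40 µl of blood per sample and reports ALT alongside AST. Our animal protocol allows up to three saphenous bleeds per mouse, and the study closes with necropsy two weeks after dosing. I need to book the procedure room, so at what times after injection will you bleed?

The table needs a maximum, and AST clears within hours to a day, so the bleeds must fall close to the injury. A routine schedule starting at one to three days would suit hepatocyte damage, but much of an intravenous dose never reaches hepatocytes.

Kupffer cells capture adenovirus within minutes and can die rapidly as a result, releasing their own enzymes and provoking inflammation. Because AST is not confined to hepatocytes, it could rise within hours and be falling by the next morning, though not all labs find this pattern. Assuming a typical 10 to 50 particles per infectious unit, this dose contains 7 × 10^9 to 3.5 × 10^10 particles, enough to make that risk worth a bleed on the day of dosing. The serotype 3 knob does not remove it, since the rest of the capsid remains Ad5.

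Virus that escapes capture can enter hepatocytes and express E1A, with injury typically developing over two to three days. Human adenovirus replicates poorly in mice, so successive waves of lysis are unlikely. Surviving infected cells may then be attacked by T cells recognising viral proteins or luciferase at around one week. Any of these phases could supply the highest mean, and necropsy at two weeks will probably show only recovery.

Staggering the mice would cover more times but leave noisy means of three. Sampling every mouse three times removes 120 µl, under 9% of a typical 1.4 ml blood volume. Restraint can release muscle AST, but identically handled controls and the accompanying ALT will help identify that contribution.

Book the room for 6 hours, 48 hours and 7 days after a morning injection, with all twelve mice bled each time and terminal blood taken on day 14. Confidence is moderate that this lands near the true peak, so the entry should state its sampling time.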